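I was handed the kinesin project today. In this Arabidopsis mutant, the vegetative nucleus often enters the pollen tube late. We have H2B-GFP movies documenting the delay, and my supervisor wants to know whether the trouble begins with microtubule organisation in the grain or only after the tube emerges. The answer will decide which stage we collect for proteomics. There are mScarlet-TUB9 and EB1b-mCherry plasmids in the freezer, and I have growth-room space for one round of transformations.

The sampling decision depends on seeing microtubules before germination, and neither freezer plasmid is likely to show them. Tagged tubulins are mostly diffuse in grains, including pollen isoforms expressed natively in their own mutants. EB1b stays cytoplasmic. Because mScarlet-TUB9 does label tubes, I could see the first difference there and send the wrong stage for proteomics.

I will spend my transformation on LAT52::mCherry-MBD, the MAP4 microtubule-binding domain with an N-terminal tag. It should cover both stages, and red fits with H2B-GFP.

1. I need to trace the domain's origin before ordering, as the pollen version was described as Arabidopsis-derived and the standard one is mammalian. Then I will assemble it in pCAMBIA1300 and transform wild type.
2. I will keep a line of moderate brightness with filaments in hydrated grains and in tubes, and breed it to homozygosity.
3. Other groups have had mixed outcomes, so I need my own comparison with anti-β-tubulin staining of wild-type pollen at each stage. Excess bundling disqualifies a line.
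4. I will test for filament loss after about 15 minutes in 1.5 μM oryzalin, and for normal germination, elongation rate and seed set. Healthy growth alone proves little, as tubes barely need microtubules to elongate.
5. I will cross that insertion into the mutant carrying H2B-GFP and recover wild-type siblings as controls.
6. I will begin each movie with dry grains in a humid dish, then add germination medium containing 0.5% agarose.

In controls, the initial haze should give way to faint filaments around the nucleus and sperm cells in one to two minutes. I will score that onset, cage formation and microtubule entry into the tube, expected at roughly 6.5 μm.

The earliest reproducible difference will set our sampling stage. Since MBD might itself shift dynamics or favour some arrays, I will confirm that difference in fixed, unlabelled mutant pollen first.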